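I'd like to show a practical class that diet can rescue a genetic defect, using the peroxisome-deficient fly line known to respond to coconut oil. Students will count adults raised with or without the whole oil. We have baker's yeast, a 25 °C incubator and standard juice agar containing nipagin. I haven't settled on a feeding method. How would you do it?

With sick animals on a preserved medium, it's worth asking whether the background could cancel the treatment. Nipagin can harm mitochondria, and in this line it can hide the benefit of purified synthetic fats, probably because those preparations add a burden of their own, although that is unconfirmed.

That problem arises when a synthetic fat replaces its natural source. Your class will feed whole coconut oil, which rescues these flies with nipagin present.

Use your standard plates, then. Mix 5% coconut oil into yeast paste, give the controls plain paste, and set up at least five plates of 25 first-instar larvae per diet. Have students compare the proportions reaching adulthood.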